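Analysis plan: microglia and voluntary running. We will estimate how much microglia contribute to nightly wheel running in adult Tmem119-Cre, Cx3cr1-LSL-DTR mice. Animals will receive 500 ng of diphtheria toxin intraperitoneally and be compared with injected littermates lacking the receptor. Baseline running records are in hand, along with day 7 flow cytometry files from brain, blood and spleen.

Attribution requires another pilot, because lung interstitial macrophages express both drivers and die at roughly a tenth of the dose that reduces microglia. They can recover within a week. We will select tissues from body-wide expression data, including lung, give 0, 50, 150 or 500 ng, and count cells on days 1, 3 and 7 and during the running window. Unless some dose affects only microglia, we will add a running group at a dose confirmed to deplete lung cells while sparing microglia. Altered running there would argue against a purely microglial explanation.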